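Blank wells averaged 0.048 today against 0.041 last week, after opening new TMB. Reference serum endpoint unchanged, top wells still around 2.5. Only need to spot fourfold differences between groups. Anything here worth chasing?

No, nothing here needs chasing. A rise of 0.007 is ordinary variation for a new bottle of TMB or a different day, and both blanks are comfortably low. With the reference endpoint unchanged and top wells still around 2.5, your ability to spot fourfold differences is unaffected.

Note the TMB lot and opening date, subtract each plate's own blanks, and carry on. I'd only look again if blanks climbed steadily towards 0.1 or the reference moved by more than one twofold dilution.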